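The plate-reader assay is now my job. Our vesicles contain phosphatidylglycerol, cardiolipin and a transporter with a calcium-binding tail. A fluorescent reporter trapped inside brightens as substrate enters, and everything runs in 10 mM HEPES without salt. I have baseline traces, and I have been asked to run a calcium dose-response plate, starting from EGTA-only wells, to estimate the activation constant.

Using fluorescence does not protect me here. EGTA alone removes the anionic lipids' counter-charges and may destabilise the vesicles, so my curve could describe membrane rescue by calcium.

I will form the vesicles with magnesium and hold free Mg²⁺ near 1.5 mM in every well, recalculating totals as calcium occupies EGTA. I will run the tailless transporter across the same series. If it responds similarly, I cannot attribute the curve to the sensor. The evidence comes from one carrier, so I will also check reporter leakage in my own vesicles.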